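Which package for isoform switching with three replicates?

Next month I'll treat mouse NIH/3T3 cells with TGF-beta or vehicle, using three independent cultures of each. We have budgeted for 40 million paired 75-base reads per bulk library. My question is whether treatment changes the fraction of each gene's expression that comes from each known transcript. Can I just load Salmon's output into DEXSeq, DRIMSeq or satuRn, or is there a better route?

**Best answer**

Go with edgeR's diffSplice, after dividing each transcript's counts by its quantification overdispersion. That number captures the extra variance caused by reads that could belong to more than one isoform.

Set `--numGibbsSamples 100` in Salmon. Then, with edgeR 4.6.0+ and limma 3.64.0+:

```r
catch <- catchSalmon(paths)
y <- DGEList(catch$counts / catch$annotation$Overdispersion,
             genes = tx_info)  # GeneID column, same row order
y <- y[filterByExpr(y, design), , keep.lib.sizes = FALSE]
y <- normLibSizes(y)
fit <- glmQLFit(y, design)
ds <- diffSplice(fit, coef = 2, geneid = "GeneID")
```

For simulated two-group mouse data with twofold changes and cell-line levels of variability, this gives the strongest ranking and keeps the false discovery rate (FDR) on target. That is a result for the whole pipeline, and the benefit of division alone is an open question.

Don't paste the division into every workflow. In the same setting, your three candidates respond differently:

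- DEXSeq gains gene-level FDR control. Divide, and report only genes, as its transcript calls are too liberal regardless.
- DRIMSeq improves very little and overcalls on both inputs. Skip it.
- satuRn ranks worse after division. Supply raw estimates, and don't read much into an empty list, since its recommended empirical P-values find few or no hits with triplicates.

Be aware that experience differs from lab to lab, so run your own test. Generate several three-versus-three datasets of reads (not count tables) with your annotation and variability, some known switches and some unchanged genes. Put them through Salmon, then through edgeR and your preferred alternative on raw and divided counts. Filter each input separately, then repeat with identical transcripts. A gap that closes suggests filtering, while a lasting gap implicates the divided values but doesn't reveal how.

Rule out whatever overshoots the FDR, then pick the option that recovers most switches. If the lead is within the variation between runs, stick with the code above.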